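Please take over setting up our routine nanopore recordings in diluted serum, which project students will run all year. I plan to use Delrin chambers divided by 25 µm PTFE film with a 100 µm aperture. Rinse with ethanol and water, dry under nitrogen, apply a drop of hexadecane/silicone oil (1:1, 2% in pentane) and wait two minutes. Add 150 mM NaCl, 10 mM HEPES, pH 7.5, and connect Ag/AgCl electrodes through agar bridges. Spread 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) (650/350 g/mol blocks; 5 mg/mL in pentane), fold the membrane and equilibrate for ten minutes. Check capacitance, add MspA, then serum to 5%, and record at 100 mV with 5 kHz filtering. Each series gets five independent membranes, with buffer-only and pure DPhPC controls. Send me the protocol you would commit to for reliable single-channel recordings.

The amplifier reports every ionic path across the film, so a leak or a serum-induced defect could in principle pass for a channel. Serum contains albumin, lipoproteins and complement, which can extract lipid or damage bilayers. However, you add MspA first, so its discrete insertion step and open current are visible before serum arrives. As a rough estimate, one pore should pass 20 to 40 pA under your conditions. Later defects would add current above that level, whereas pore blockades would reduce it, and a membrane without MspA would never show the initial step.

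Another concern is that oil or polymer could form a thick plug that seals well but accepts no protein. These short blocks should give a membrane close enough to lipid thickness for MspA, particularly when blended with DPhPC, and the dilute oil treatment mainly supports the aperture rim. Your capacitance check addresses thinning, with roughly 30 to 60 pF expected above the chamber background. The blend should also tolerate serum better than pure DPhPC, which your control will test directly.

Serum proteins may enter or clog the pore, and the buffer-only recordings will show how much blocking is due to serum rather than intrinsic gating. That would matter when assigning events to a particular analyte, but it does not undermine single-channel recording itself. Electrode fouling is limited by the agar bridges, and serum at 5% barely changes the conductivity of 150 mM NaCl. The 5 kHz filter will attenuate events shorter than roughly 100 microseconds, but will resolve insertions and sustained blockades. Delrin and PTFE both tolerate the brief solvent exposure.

Could the membrane be leaking before anything is added, though? The rim oil stays in contact with it, and a mixture that suits lipid need not suit a polymer blend. Principles cannot say which oil fails. Limited experimental evidence on this hybrid indicates that it leaks when silicone oil is present but seals with hexadecane alone, while pure DPhPC accepts either. The size and cause of the leak are not established.

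With your pretreatment, students would probably see excess baseline current in the hybrids beside tight lipid controls. Refolding would leave the same oil in place, so they would blame the polymer, or the serum if they noticed late, and might count the leak as open-pore current.

I would replace the pretreatment with 4% v/v hexadecane in pentane for all membranes, starting with silicone-free chambers and film. Before adding MspA, accept only membranes whose current rises by less than about 10 pA between 0 and 100 mV. Keep everything else as planned.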